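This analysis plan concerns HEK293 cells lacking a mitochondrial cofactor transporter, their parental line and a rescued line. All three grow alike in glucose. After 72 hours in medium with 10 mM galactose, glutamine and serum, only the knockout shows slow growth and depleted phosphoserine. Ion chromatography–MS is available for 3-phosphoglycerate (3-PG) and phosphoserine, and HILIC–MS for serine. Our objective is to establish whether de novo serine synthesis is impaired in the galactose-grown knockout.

Labeling a nutrient already in the medium would ordinarily be the choice, but glutamine labels 3-PG weakly even over days, and galactose enters glycolysis slowly. We will therefore pulse with [U-¹³C₆]glucose, which labels 3-PG quickly enough for an established block to remain visible.

At 72 hours, with cell numbers matched, we will spike concentrated tracer into each well without washing or changing the medium. A pilot will identify the lowest dose giving strong 3-PG labeling. Four wells per line will be quenched at each of 10 and 30 minutes.

The endpoint is M+3 divided by summed M+0 through M+3, corrected for natural abundance. Provided 3-PG labeling is substantial and similar, lower phosphoserine and serine fractions will indicate a downstream block. Unequal precursor labeling will be corrected approximately by dividing by the 3-PG fraction. We will favor 10 minutes if phosphoserine plateaus, and 30 if medium serine dilutes the signal.

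Because supporting evidence is limited and glucose might reverse some defects immediately, unpulsed wells will test for preexisting 3-PG accumulation and product depletion. We will infer neither absolute galactose flux nor the usual carbon source.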